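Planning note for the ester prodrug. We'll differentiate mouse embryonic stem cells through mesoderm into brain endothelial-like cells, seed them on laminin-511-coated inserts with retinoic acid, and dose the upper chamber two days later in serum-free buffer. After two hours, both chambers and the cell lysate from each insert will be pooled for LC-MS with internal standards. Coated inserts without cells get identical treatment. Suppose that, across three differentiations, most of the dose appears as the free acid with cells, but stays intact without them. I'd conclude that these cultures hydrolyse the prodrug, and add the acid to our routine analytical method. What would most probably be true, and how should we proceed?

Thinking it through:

What separates the two kinds of insert? The cells do, along with anything they bring. Could the buffer, plastic or laminin cleave the ester? The cell-free inserts share all three and leave it intact, so that is unlikely.

What about esterases left from the culture medium? Mouse or bovine serum can cleave esters, and a cell layer might retain a little protein. But dosing is serum-free, and identically treated blanks see the same medium. I doubt that residue would convert most of a dose in three separate differentiations.

Could transport or binding mimic conversion? Both chambers and the lysate are pooled, so leakiness, efflux and trapping cannot hide much compound. The acid is also measured directly, rather than inferred from loss of parent. Internal standards should cover matrix effects from the lysate. Fragmentation of the ester in the ion source would show up in the blanks too.

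Does cell identity matter? Stem cell derivatives may be imperfect models of brain endothelium, and retinoic acid may alter their enzyme levels. But the claim concerns only these cultures. It says nothing about the barrier in an animal.

Is the work-up equal for both sets? Only the cell samples contain lysate, so released esterases could meet intact prodrug after pooling. That could inflate the conversion if samples sat in aqueous buffer. A normal organic solvent extraction for LC-MS should largely stop it, and the enzyme would still have come from the cultures. Living cells commonly have ample esterase activity, and two hours is a generous exposure.

I think it very likely that the cultures really do hydrolyse the prodrug. Go ahead as planned, with your usual prompt quench, and add the free acid to the routine method.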